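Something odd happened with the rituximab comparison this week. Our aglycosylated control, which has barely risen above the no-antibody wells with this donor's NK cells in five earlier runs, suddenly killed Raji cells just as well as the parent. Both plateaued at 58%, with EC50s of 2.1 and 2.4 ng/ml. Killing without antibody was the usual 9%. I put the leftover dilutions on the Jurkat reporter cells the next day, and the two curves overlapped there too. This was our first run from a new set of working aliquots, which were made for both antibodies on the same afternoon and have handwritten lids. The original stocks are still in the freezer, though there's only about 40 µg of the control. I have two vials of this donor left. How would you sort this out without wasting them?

My best bet is that the new control aliquot contains parent rituximab. Matching curves in two assays point to the tube's contents, and the reporter result and normal background clear your NK cells. Leave both donor vials frozen, because you can settle this without them.

The likeliest mistake is a mislabeled or misread lid, or both sets being filled from the parent stock. Next is drawing from the parent twice on assay day, which the reporter run can't exclude because it used the same dilutions. Minor carryover doesn't fit, since 1% contamination would shift the curve about a hundredfold. Nor does a simple swap, which would have left one curve flat.

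Quarantine the new aliquots and run one reporter plate with fresh dilutions of both original stocks, an unopened new aliquot of each, and the tubes you used, if you kept them. Eight fourfold steps from 1 µg/ml in duplicate, plus no-antibody wells, will take only 1 to 2 µg of control.

If the original control is flat and the unopened aliquot is active, discard and remake both sets. If only the used tube is active, it was probably an isolated mislabeling, though I'd still replace the batch. If all the control samples are flat, the error was in that day's dilutions.

Should the original control also be active, check its identity by reduced LC-MS, or run 1 to 2 µg beside the parent on a reducing gel, with and without PNGase F. An aglycosylated heavy chain runs slightly faster and won't shift with digestion. If it does shift, you need replacement material.

While the control stock is thawed, make single-use aliquots with printed labels and a distinct cap color, with the parent off the bench. Once they pass on the reporter, use one donor vial to repeat the comparison and keep the other in reserve. Exclude this week's comparison and record why.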